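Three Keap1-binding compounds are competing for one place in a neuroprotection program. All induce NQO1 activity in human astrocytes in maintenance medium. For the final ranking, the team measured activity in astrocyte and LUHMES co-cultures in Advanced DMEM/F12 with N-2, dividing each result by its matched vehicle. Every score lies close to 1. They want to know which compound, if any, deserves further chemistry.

Let maintenance baseline activity be A and the ceiling be C. A full activator scores C/A. If another medium multiplies baseline by B and the ceiling stays fixed, the score becomes C/(BA). Advanced DMEM/F12 medium can raise astrocytic Nrf2 until BA approaches C, so even excellent compounds score about 1, regardless of replication.

Postpone ranking. In astrocytes alone, measure B as test-medium vehicle over maintenance vehicle, alongside reference-activator induction. Seek B near 1 with induction preserved, trying Neurobasal/B-27 before removing supplements. Its support is limited, so verify differentiation and induction in co-culture, then rank there.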